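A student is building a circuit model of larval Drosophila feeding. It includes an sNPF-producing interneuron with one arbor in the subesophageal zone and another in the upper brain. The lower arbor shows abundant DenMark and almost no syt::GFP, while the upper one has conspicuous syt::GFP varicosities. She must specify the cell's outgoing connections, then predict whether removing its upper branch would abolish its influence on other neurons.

**1. What would a quick prediction get wrong?**

It would treat loss of the upper branch as loss of all output, although the lower arbor has not been adequately tested. The cell may release a classical transmitter from clear vesicles as well as sNPF from dense-core vesicles. Since syt::GFP can predominantly report the peptide pool, conspicuous varicosities above give no assurance that small synapses below would show up. The model could omit a local pathway.

**2. How should she establish where the outputs are?**

She should begin with membrane-marked single-cell clones to rule out intermingled cells. The key step is then to compare nsyb::GFP and sNPF staining with her two existing markers, scoring input, synaptic output and peptide release separately.

DenMark with nsyb::GFP but no peptide points to mixed synaptic input and output. All four markers point to peptide release as well. Peptide-rich varicosities lacking DenMark suggest peptide output, often outside synapses. DenMark with neither vesicle reporter supports input, and dim, unbroken label in the main neurite is probably transport.

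She should take disputed regions to serial-section immunogold electron microscopy, including the stretches between varicosities. A synapse requires clustered clear vesicles or a dense bar opposite a postsynaptic thickening, but need not have a T-bar. If her antibody fails there, she can express a peptide with a proven antibody, provided its native projections are distinguishable.

**3. What should go into the model?**

Until those checks are done, she should run versions with and without lower-arbor output. If such synapses are confirmed, some influence could survive removal of the upper branch. She should try a range of strengths, because peptide labeling misses many profiles and a few synapses cannot establish their share. If both reporters are negative, an input-only arbor is reasonable. The reporter bias is inferred from one cell class, and some peptidergic interneurons are well polarized.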